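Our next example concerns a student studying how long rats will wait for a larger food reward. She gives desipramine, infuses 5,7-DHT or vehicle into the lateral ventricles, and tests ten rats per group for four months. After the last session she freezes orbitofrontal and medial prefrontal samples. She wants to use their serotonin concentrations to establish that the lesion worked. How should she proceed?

Before trusting a four-month assay, ask whether serotonin could have come back. That happens after infusion directly into cortex, which largely spares the raphe cell bodies. Orbitofrontal levels can then be normal by about three months, and verification needs separate animals collected during the key behavioral stage.

But she infused into the ventricles. This route damages the cell bodies as well, and a large depletion, on the order of four fifths or more, can be expected to outlast testing. Her frozen samples are suitable, and she needs no additional cohort.

So she goes ahead as planned. She assays lesion and sham samples together, expresses serotonin per unit of tissue, and compares the raw concentrations between groups for each region. She measures noradrenaline and dopamine to check selectivity. To report percent depletion, she calculates 100 × (1 − lesion mean/sham mean). Ten per group is ample for a deficit that large with ordinary variability. And if one treated rat has normal serotonin, she has good reason to check whether its infusion missed.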